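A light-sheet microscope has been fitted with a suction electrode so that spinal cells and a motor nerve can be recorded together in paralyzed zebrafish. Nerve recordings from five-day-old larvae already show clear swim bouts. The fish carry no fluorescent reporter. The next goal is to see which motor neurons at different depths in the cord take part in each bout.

Optical sectioning locates a glowing cell, but the dye's route determines which cells glow. Motor axons end in muscle, whereas interneurons stay within the central nervous system. Dye offered to muscle should therefore favor motor neurons. Dissecting deeper could cut that presumed route and expose interneurons.

It follows that you should remove only the skin. Under 0.02% tricaine, peel both midbody flanks. Dissolve 50 µg Calcium Green-1 AM in 20 µL Pluronic F-127:DMSO (1:4), dilute 1:50 in Ringer's, and bathe the intact muscle in darkness. Dye must accumulate in distant somata, so allow a full hour. Wash, paralyze with 0.1 mM α-bungarotoxin, remove the tricaine, and image each plane near 20 Hz.

Because brightness also depends on loading, subtract background and calculate ΔF/F = (F − F0)/F0, with F0 averaging ten resting frames.

Expect roughly five in six local motor neurons to load, with about 5% of labeled cells off target and little sensory labeling. These estimates rest on limited evidence from a proxy, Rhod-2, which you can check in fish with GFP-labeled motor neurons.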